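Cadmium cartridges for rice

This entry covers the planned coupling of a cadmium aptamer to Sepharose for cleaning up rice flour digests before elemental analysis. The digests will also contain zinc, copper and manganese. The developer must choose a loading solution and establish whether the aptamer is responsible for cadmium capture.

1. Pack a control-DNA cartridge too. Such cartridges retain lead in several common buffers, and cadmium recovery may be equally deceptive.
2. Screen media on both cartridges with competing metals, since a clean separation alone does not prove recognition.
3. Include 5 mM MgCl₂ alone, pH 6.0, at 4 °C, with five 1 mL washes. This suits lead aptamers but need not suit cadmium.
4. Measure flow-through, washes and eluates from spiked and unspiked digests, because matrix can alter binding.
5. Choose the medium giving high cadmium recovery, little control binding and few eluted competitors.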